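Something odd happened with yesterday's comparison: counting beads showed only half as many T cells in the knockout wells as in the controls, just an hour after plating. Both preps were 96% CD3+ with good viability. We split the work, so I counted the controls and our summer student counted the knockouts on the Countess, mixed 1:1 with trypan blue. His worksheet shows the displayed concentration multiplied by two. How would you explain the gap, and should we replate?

The trypan blue dilution was almost certainly corrected twice. The Countess assumes a 1:1 mix in its standard trypan count and already includes that in the displayed concentration. Doubling it again made the knockout suspension look twice as concentrated as it was, so you plated half as many cells. That matches your gap, and an hour is too short for growth, or realistically death in a healthy prep, to explain it.

To confirm, compare the saved instrument reading with his worksheet and the volume plated, and check that you used the displayed value for the controls. Some models let you switch the trypan correction off, so look at that setting too. Your bead counts should put the controls near the intended number and the knockouts near half. If the arithmetic turns out to be right, have one person recount both well-mixed suspensions, and check that the bead volumes and harvesting matched.

Yes, I'd replate if you're comparing activation, proliferation or cytokines. Density affects cell contact, IL-2 levels and the ratio of any stimulation beads to cells, so doubling the knockout results afterwards won't correct it. Restart both genotypes together, from leftover cells if they're still healthy and were stored alike, or otherwise from fresh preps. Use the displayed live concentration, correcting only for any dilution made before adding trypan. Don't top up yesterday's wells, because you'd be mixing cells with different stimulation histories.

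If cells are scarce, you can harvest both groups, recount and reseed at equal density in fresh medium, treating the run as exploratory since their first day differed. The existing plate is also fine for testing your staining panel.

For next time, write "Countess already corrects for 1:1 trypan" on the worksheet, and have one person count both genotypes. It's an easy mistake, since doubling is exactly right on a haemocytometer, so go through his other recent counts with him in case they need the same correction.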